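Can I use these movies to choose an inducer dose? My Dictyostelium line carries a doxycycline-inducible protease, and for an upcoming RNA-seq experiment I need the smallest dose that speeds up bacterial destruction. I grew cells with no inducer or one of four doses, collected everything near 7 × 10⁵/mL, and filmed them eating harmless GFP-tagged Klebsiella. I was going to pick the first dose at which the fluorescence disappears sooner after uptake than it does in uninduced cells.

You could overlook effective doses, because at that density even uninduced cells probably finish within five minutes. Give yourself a slower baseline first. Grow uninduced cells to several densities spanning 2–5 × 10⁶/mL, and take the lowest where median fluorescence survival reaches 15–20 minutes with movement and feeding intact. Do check this, as the slowing may not carry over to every strain. Repeat your dose series with every flask harvested at that density, since unequal crowding can imitate a dose response. Choose your dose from those movies, and use the same density for RNA-seq.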